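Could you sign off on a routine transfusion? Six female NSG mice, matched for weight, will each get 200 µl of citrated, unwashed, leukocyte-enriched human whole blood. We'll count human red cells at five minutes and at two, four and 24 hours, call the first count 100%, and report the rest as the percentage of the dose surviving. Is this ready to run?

You are letting a measurement made after the start stand for the start itself. That fails when an effect arrives fast and then reverses, because what you record is largely its undoing. Plant biologists meet this with rapamycin, whose inhibition of root growth can fade within two days, possibly as the drug precipitates. Measuring roots only at the end hides much of the inhibition.

Your short-lived effect is the departure of human cells from the blood. Any that leave before the first count are missing from your denominator, so you would overstate survival, and might report more cells surviving than you gave.

In NSG mice, that departure is well under way by five minutes. With your product, the baseline lands in a trough, so expect normalized red cells to rise above 100% over 2–4 hours, probably as sequestered cells re-emerge. Few will remain at 24 hours.

Make two changes before running. Locate the trough with closely spaced pilot bleeds beginning at one minute. Then spike each dose with about 20 µl of washed fluorescent mouse red cells, keeping an aliquot. Report recovery as the human-to-tracer ratio in each bleed divided by the ratio in that aliquot.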